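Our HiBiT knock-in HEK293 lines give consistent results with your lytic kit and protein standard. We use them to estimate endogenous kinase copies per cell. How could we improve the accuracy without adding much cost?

The best inexpensive improvement is to dilute the protein standard in parental HEK293 lysate, at the same cell equivalents per well as your samples. Lysate and medium affect light output, so a curve made in buffer can be very reproducible and still biased.

Try about 10,000 cells per well, with six to eight standards bracketing your samples and a parental blank on the same white plate. Make intermediate dilutions from single-use aliquots in low-binding tubes with 0.1% BSA, since adsorption of the standard inflates your copy numbers. Shake, then read everything at a fixed time, at least ten minutes after adding reagent.

After that, I would work through these in order:

- Count the suspension you actually lyse. Seeding numbers miss growth and losses, and counting errors pass straight into the result. Count at least 400 cells for about 5% sampling error, and harvest at consistent confluence.
- Establish the fraction of tagged alleles. HEK293 is roughly triploid, so one tagged allele may report only a third of the kinase. Amplicon sequencing is cheap and also reveals indels in untagged alleles, which would invalidate simple scaling.
- Check linearity and recovery. A twofold lysate series should give the same copies per cell throughout, and a known spike should return about 80 to 120%. If either fails, use fewer cells.
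- Test tag accessibility. The fusion may complement LgBiT less efficiently than the standard, which spike recovery will not reveal. Run both on a HiBiT blot, where a much higher ratio of kinase to standard suggests masking in the plate assay.
- Check whether tagging changes abundance. If you have an antibody, compare knock-in and parental cells by western blot, ideally using two independent clones.

If you only do three things, match the lysate, count carefully and genotype. Where a conclusion depends on the absolute number, a single targeted mass spectrometry measurement with heavy peptides is worth the extra cost.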